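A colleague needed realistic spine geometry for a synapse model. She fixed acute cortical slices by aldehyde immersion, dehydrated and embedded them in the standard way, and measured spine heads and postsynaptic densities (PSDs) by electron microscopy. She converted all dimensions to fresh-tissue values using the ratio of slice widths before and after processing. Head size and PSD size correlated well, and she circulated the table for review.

The telling detail is that heads and PSDs received the same multiplier after immersion fixation and conventional dehydration. Heads can lose nearly half their volume in that sequence while PSDs stay the same size. Slice width need not track either structure, and the correlation offers no reassurance because it survives when all heads shrink proportionally.

She should return to the raw measurements and provisionally multiply head diameters by 1.22, head areas by 1.49 and head volumes by 1.81. PSDs should remain unscaled, and necks should not receive the head factor. Any common multiplier large enough to restore such heads would add about 50% to PSD areas and the conductances based on them.

The effect is not consistent across laboratories, so she should test her protocol against high-pressure-frozen, freeze-substituted tissue from the same animals. With about 300 random profiles per preparation, she can fit the head-area multiplier that minimizes χ² between distributions and take its square root for diameters. She should assess PSD lengths independently and confirm that the rescaled head distribution matches at all sizes.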